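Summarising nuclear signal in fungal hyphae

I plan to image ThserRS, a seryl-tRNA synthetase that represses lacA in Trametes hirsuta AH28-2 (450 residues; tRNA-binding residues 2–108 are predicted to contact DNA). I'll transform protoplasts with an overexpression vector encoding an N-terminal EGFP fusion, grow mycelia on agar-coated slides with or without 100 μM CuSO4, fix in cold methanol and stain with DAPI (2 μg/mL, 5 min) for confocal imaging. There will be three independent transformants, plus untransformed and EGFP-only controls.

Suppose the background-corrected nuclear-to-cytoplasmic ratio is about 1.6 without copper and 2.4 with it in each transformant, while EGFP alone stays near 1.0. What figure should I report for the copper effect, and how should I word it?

Nuclear-to-cytoplasmic ratios are most at home in flat animal cells, where nuclei are large and the surrounding cytoplasm is fairly uniform. Your hyphae have nuclei only roughly 1–3 μm across, along with vacuoles that can exclude the fusion, so both assumptions deserve a look.

If copper enlarged the vacuoles, the cytoplasmic mean could fall without any protein entering the nucleus. It would have to fall by a third to explain your result, however, and that would also push EGFP alone towards 1.5. Yours stays near 1.0. Small nuclei also pick up some blur from their surroundings, but confocal imaging resolves them adequately, and blur would tend to shrink the contrast slightly.

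Methanol can extract soluble protein, and free EGFP is an imperfect match for a fusion of roughly 77 kDa. That could affect the absolute ratios. To create the copper effect, though, fixation would have to remove an extra third of the cytoplasmic fusion specifically in treated hyphae, in every transformant, while leaving the control ratio unchanged. Nothing here suggests that.

Report a 1.5-fold, or 50%, increase in the ratio, calculated within each transformant and given with the spread across the three. You could write: “In methanol-fixed hyphae overexpressing EGFP–ThserRS, 100 μM CuSO4 increased the nuclear-to-cytoplasmic fluorescence ratio from about 1.6 to 2.4 (1.5-fold; three independent transformants), while EGFP alone remained near 1.0.” Describe this as increased nuclear enrichment, since the fusion is already enriched without copper and the ratio measures relative concentration rather than total nuclear protein.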